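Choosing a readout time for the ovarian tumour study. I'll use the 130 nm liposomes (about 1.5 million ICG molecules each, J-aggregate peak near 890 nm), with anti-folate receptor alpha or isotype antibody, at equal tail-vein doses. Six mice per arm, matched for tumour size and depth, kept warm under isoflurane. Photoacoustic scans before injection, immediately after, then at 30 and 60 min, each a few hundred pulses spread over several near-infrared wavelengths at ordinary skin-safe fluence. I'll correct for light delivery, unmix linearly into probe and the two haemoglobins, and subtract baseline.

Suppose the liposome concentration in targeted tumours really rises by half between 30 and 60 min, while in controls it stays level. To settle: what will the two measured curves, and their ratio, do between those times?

My first question is what the laser does besides measuring. Each liposome is a densely packed absorber, so a pulse could briefly heat it by tens of degrees at depth, and more near the skin, as a rough estimate. That could bleach dye or release monomer, moving absorption from 890 nm towards 780 nm and lowering the unmixed signal. However, the heat drains away within tens to hundreds of nanoseconds and cannot build between pulses. Aggregation also shortens the excited state and suppresses the photochemistry that destroys free ICG. Only some of my pulses fall on the peak, and circulating liposomes are continually replaced. To erase the rise, I would need to lose about a third of the signal between the two readings, which are only one scan apart. A much smaller loss seems likely, and any shared fractional loss cancels in the ratio.

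The antibody also does more than bind, since it can carry liposomes into cells, where lysosomal digestion could disperse the aggregates. This would affect the targeted arm preferentially. Within the first hour, though, I expect most particles to be in vessels, in the interstitium or only recently internalised, leaving little time for a third of the dye to be converted.

Isoflurane can alter perfusion and oxygenation, so the baseline may drift. But my supposition already fixes delivery, the mice are warm, and the sharp probe peak separates well from both haemoglobins. The remaining cross-talk should be small provided the probe signal is comfortably above baseline.

I therefore expect the targeted curve to rise by about half, the control curve to stay approximately level, and the targeted-to-control ratio to increase about 1.5-fold. If the arms are equal at 30 minutes, the ratio goes from 1 to about 1.5. Of these two times, I would choose 60 minutes.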